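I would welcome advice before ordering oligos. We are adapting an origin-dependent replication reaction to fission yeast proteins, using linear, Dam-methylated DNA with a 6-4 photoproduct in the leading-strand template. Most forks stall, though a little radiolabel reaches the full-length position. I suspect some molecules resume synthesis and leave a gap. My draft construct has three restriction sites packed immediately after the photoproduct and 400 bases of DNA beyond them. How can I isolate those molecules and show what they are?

Spread those sites out. A gap protects sites from duplex-specific enzymes, but lagging-strand daughters can also resist a cut about 20 nucleotides past the lesion, so a tight cluster risks counting them as restart. Re-priming gaps can exceed 85 nucleotides, which lets you cut farther out and still keep real products.

1. Install unique sites for three different enzymes at roughly 20, 55 and 85 nucleotides downstream.
2. Extend the downstream arm to about 4 kb. With only 400 bases, daughters unwound without restart will comigrate with full-length DNA.
3. Put a unique site near the origin, about 1.5 kb before the lesion. Replicate with label and without ligase, then cut there to remove variation from scattered start sites.
4. Electroelute full-length DNA from a native gel.
5. Divide it into three aliquots. Give each DpnI to destroy unreplicated template, plus the nearest enzyme, the nearest two or all three.
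6. Run each on a native gel and then in a denaturing second dimension. Within the resistant full-length band, look for a 1.5 kb stalled strand together with a restart strand of 4 kb minus the gap. Okazaki fragments of a few hundred nucleotides expose lagging-strand daughters.
7. Keep the shortest window that clears the Okazaki signal while preserving both leading-strand products.
8. Confirm that both products vanish with undamaged DNA and when an essential firing factor is omitted. Replication-independent labelling can also give full-length signal.

Do not substitute a distant downstream cut for step 6. Lagging-strand daughters are duplex there and would pass that test.

The suggested distances come from qualitative evidence in one system, and your primase may restart closer. If restart strands disappear along with the contaminants, try intermediate positions. Whatever you recover is a lower bound, since gaps ending before the farthest site used are lost.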